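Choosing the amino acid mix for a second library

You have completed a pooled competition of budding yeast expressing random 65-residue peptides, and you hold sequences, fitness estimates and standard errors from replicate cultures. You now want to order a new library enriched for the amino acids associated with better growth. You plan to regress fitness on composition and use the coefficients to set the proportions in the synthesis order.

Libraries are built and maintained by repeated copying, during which one insert can spawn many slightly altered descendants. They share nearly the same composition and often similar fitness. A regression on individual sequences reads them as repeated confirmation, so whichever residues their ancestor happened to contain can look strongly helpful or harmful. Your order could end up imitating a single peptide. Read thresholds and replicate checks offer no protection, because these variants are really present.

To diagnose this, calculate edit distances between all peptides, with flanks included. Build single-linkage clusters at increasing cutoffs and keep a grouping that persists across a broad range. Check the sizes of the largest families. If every peptide stands alone, proceed as planned.

Otherwise, fit the regression with family as a random effect. Then repeat it using only the member of each family with the highest 1/SE². Adjust the mix only for amino acids whose associations hold in both fits. Those associations describe families abundant enough to measure, so they may not extend to every peptide in the new library.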